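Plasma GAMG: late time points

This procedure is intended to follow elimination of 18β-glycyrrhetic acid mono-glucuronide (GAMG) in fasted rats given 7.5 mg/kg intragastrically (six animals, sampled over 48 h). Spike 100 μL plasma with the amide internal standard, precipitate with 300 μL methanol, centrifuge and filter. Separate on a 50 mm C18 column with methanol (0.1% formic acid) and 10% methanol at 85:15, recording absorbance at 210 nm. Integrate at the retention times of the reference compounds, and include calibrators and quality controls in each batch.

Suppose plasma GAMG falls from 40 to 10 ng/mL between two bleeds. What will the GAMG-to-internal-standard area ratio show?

A fourfold fall in the ratio requires GAMG to dominate its peak. After precipitation, the extracts contain only 10 and 2.5 ng/mL, giving roughly a tenth of a milliabsorbance unit or less, near baseline noise. Meanwhile, methanol leaves many plasma compounds that absorb at 210 nm at far higher concentrations, and this strong eluent on a short column will crowd them together with GAMG near the solvent front. Calibrators cannot restore that lost selectivity. These concentrations need LC-MS/MS, checked against predose plasma.

The ratio will therefore mostly reflect plasma background, changing little or erratically instead of falling to one quarter.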